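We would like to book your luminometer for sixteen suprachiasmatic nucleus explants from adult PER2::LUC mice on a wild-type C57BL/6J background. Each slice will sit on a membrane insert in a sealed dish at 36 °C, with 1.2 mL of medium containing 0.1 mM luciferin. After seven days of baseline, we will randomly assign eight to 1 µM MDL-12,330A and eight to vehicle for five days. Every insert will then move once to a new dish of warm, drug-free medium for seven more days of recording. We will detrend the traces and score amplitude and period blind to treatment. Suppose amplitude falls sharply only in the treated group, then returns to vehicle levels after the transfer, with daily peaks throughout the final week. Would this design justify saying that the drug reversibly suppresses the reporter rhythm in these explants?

Explant rhythms damp with time, and a sealed dish gradually loses nutrients and luciferin. Neither would explain a sharp fall confined to the treated group, because randomly assigned controls spend the same time under the same conditions. They also receive the solvent, so any effect it has on the tissue is covered. Lasting toxicity is a reasonable concern with five days of exposure, but dying slices would not return to vehicle amplitude and keep cycling for a week.

The transfer deserves more thought, since fresh medium replenishes substrate and can itself reset or boost a rhythm. Could that imitate recovery? Both groups move once into the same warm medium, so you will compare the treated slices with controls that have had the same stimulus. A brief handling artefact would not produce seven daily peaks either. The medium change might help the rhythm restart, but the suppression would still have proved reversible on washout. Drug carried over in the insert would work against recovery, so it could not create your result.

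Light output also depends on luciferase activity, ATP and oxygen, and MDL-12,330A has actions beyond inhibiting adenylyl cyclase. The drug might dim the reporter while the underlying clock keeps running, or it might desynchronize cells that individually remain rhythmic. Your recordings would not fully separate those explanations from a weakening of each cell's oscillation. That would matter if you claimed that cAMP sustains the clock. Your statement concerns the reporter rhythm of the explant, however, and it holds under any of them.

Eight slices per group, each with its own baseline and scored blind, should be ample for a sharp change. Period estimates will be unreliable wherever a trace is nearly flat, but your conclusion rests on amplitude and does not need them.

I would book the run as designed. If the traces behave as you describe, you can say with confidence that the drug reversibly suppresses the PER2::LUC rhythm in these explants at this concentration.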